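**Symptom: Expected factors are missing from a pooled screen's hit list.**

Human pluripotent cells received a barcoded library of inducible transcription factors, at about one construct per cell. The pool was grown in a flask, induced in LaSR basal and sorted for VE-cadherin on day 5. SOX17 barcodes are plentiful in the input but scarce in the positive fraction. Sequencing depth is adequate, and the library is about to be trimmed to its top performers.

**Possible cause:** Barcode enrichment reflects conversion under that flask's conditions, and deeper sequencing cannot recover cells that never converted. SOX17 can score around tenfold lower without replating. ETV2 can lose about two thirds of its conversion in LaSR basal compared with plain DMEM/F12.

**Remedy:** Postpone trimming. Divide the pool among LaSR basal, mTeSR and plain DMEM/F12, with matched growth factors and maintenance history. Prepare paired flasks for each medium, plus uninduced controls. Leave one of each pair attached. On day 2, passage the other with Accutase onto laminin-511 fragment at about 18,000 cells/cm², in 5 µM Y-27632 with doxycycline maintained. Plate enough area to preserve barcode coverage. Sort on the same day, and compare each positive fraction with its own unsorted sample. Retain factors that enrich reproducibly in any condition.

**Verification:** Replating may select cells, and its benefit is documented mainly for one SOX17 line. Retest candidates individually, counting converted cells and scoring CD34 and CD31 too. Discard only expressed factors that remain poor across media, densities and induction lengths.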